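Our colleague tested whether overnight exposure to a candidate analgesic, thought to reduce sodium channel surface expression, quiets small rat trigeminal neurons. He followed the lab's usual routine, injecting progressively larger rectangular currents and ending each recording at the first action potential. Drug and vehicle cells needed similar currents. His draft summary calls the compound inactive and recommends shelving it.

That recommendation is premature. A fast onset can beat inactivation and draw one spike from a depleted pool of sodium channels. He should repeat the work with both rectangular pulses and 1 s ramps in each cell, taking the pulses on to two, three and four times rheobase to assess repetitive firing. Ramp threshold and the share of cells responding should decide the matter, with nonresponders retained as censored at the maximum current. The benefit is unproven for this preparation, so he should first pilot a maximum at which most vehicle cells fire.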